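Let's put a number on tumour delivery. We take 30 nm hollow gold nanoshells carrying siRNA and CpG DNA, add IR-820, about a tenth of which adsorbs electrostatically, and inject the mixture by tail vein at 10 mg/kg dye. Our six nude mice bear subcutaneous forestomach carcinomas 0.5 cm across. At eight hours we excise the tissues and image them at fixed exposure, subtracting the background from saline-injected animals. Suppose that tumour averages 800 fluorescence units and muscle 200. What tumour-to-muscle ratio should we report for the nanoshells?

Dividing 800 by 200 gives 4, which we could assign to the nanoshells if the fluorescence travelled with them. However, about nine tenths of our dye is free at injection, roughly 9 mg/kg, and more may desorb in blood. Free IR-820 binds albumin, which leaks into tumours and lingers there over hours, so it could produce this contrast by itself. Gold may also quench the bound fraction. We would need a dye-only group to gauge that contribution, and gold per gram of tissue by ICP-MS to locate the particles. We can report a fourfold ratio for dye fluorescence, but these images give us no ratio for the nanoshells.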